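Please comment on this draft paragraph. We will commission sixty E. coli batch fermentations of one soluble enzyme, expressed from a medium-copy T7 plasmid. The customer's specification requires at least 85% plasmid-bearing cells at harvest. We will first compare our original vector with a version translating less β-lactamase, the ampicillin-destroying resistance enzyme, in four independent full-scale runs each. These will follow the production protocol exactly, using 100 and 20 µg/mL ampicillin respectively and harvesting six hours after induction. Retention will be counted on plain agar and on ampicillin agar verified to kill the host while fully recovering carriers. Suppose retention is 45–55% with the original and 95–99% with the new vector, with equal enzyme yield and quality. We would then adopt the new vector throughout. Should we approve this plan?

My first question is whether making less resistance enzyme could really improve retention. I know that β-lactamase clears ampicillin from the shared medium, allowing plasmid-free cells to grow once the drug is gone. Making less of it could preserve selection for longer and reduce the burden on carriers, so the supposed result is plausible.

I wonder whether 20 µg/mL would run out in a dense culture, especially during six hours of burdensome T7 expression. That would worry me if the evidence came from flasks or early samples. Here, though, it comes from full-scale runs following the production protocol to the actual harvest time. Whatever depletion occurs is already included in the 95–99%.

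Could the counting mislead me? Weakly resistant carriers might fail on selective agar, or plasmid-free cells might survive on it. The plates are verified to recover carriers fully and kill the host, which answers both. Induced carriers may also lose viability, but that would remove them from both plates and tend to lower apparent retention, so it would hardly manufacture a pass.

The vector and the antibiotic dose change together, which means I cannot assign the improvement to the vector alone. Yet the decision is between two complete processes, and the one adopted will be the one tested. Nor does equal yield undermine the choice. I might have hoped for more enzyme from more carriers, but the customer specifies retention, and neither yield nor quality has suffered.

That leaves whether four runs can speak for sixty. They cannot guarantee every batch, but they are independent, they span only four percentage points, and the worst is ten points above the limit. The original misses that limit by at least thirty points every time. Ordinary variation between runs is very unlikely to reverse the choice.

I am confident in approving the plan as written. If those results come in, the new vector at its tested 20 µg/mL should be used for all sixty fermentations.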